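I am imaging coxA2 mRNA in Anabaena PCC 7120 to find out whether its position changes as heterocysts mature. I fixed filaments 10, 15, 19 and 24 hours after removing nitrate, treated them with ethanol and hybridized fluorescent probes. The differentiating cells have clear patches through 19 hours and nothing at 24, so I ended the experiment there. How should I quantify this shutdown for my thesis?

Before calling it a shutdown, extend the series to about 48 hours. Heterocysts can label well until roughly 20 hours, go blank near 24, and label again as mature cells a day later. The newly finished envelope probably resists permeabilization and then grows leakier, so your blank cells may still contain the message.

1. Repeat your early samples, keep the 24-hour point and add 48 hours. Try some times between them, since nobody can yet tell you when recovery starts.
2. Check that the target is abundant and ideally at least 1,000 bases long. Cover it with 40–48 TAMRA-labeled probes of 20 nucleotides.
3. Fix in formaldehyde. Use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C and another hour at room temperature, then hybridize.
4. Excite at 561 nm. Collect probe emission at 565–580 nm and pigment emission at 660–700 nm.
5. Stage cells without looking at the probe. Proheterocysts have reduced pigment, and mature heterocysts also have a thick envelope in brightfield. Do not assume that late positives are new proheterocysts. Report the fraction labeled per class and time.
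6. For vegetative cells, use corrected signal = probe channel − k × pigment channel, where k is the probe-to-pigment ratio in unprobed cells. That ratio shifts in heterocysts, so compare them semiquantitatively with unprobed heterocysts of the same stage.
7. Test access with a ribosomal RNA probe, and measure coxA2 independently, for example by RT-qPCR. Heterocysts that are blank for ribosomal RNA tell you nothing about expression.
8. Confirm specificity with a mutant lacking the probed region, since a downstream insertion can leave full signal.

These timings rest on one strain and protocol, and the permeability explanation is inferred, so map the gap in your own cultures. Late positives may also be an aging subset of the mature cells.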